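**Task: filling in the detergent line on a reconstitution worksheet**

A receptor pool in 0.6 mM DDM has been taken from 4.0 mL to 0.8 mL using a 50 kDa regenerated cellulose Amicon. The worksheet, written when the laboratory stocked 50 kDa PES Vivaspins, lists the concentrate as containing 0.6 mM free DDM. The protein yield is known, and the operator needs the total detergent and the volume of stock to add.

**Choose a retention factor for the device actually used.** Equal cutoffs do not mean equal retention, and micelle mass is no guide. Dilute DDM passes freely through 50 kDa polyethersulfone (PES) Vivaspins, with a factor near zero, but accumulates in these Amicons and in 30 kDa PES, with a factor near 0.6. A different starting concentration may need a different factor.

**Recalculate.** Free DDM = initial × [1 + factor × (fold concentration − 1)]. This gives about 2 mM, roughly triple the worksheet entry, or 1.6 µmol in 0.8 mL. Add protein-bound DDM, usually under 2 g per gram of protein, which can be the larger share.

**Adjust.** Stock volume = (target concentration × mixture volume − amount present) / (stock concentration − target concentration).

**Confirm.** These factors are lightly replicated estimates. Spin buffer alone identically and check that the detergent in retentate and filtrate adds up to the feed. Proton NMR of the 5.34 ppm signal against 1 mM DSS works. Assay the receptor sample directly if it is rich in protein or lipid, or if the membrane fouled.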